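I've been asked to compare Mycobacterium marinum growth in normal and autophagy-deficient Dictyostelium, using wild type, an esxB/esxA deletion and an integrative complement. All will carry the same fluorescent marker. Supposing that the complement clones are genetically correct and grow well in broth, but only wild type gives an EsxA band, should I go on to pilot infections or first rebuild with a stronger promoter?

Rebuilding would treat a big drop in supply as a loss of function. Yet a process with modest needs can run normally on a small part of its usual supply. I remember that sea urchin embryos still activate their skeleton genes when β-catenin production is stopped shortly after fertilization, because the first brief burst is enough.

My equivalent of that burst would be whatever EsxA lies below the antibody's reach. The wild-type lane tells me only that wild-type amounts are visible. If I read the other lanes as zero, I may underestimate rescue badly and spend weeks replacing a strain that works.

So the pilot comes first. An esxB/esxA complement can restore about wild-type growth without a visible band, probably because growth asks for very little protein. I'll commit to three clones and test them in normal amoebae beside wild type and mutant, for 72 hours at 25°C, on three separate occasions. Using fold change at a time fixed in advance, I'll calculate (complement − mutant)/(wild type − mutant) and report all three. Clones that stay near one go into the host comparison, with their low expression noted separately.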